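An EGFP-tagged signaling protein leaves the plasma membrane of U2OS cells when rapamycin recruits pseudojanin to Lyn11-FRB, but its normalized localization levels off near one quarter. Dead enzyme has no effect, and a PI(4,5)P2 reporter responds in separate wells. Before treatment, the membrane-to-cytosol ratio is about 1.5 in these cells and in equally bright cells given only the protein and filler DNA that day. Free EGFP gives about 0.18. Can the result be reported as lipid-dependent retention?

A normalized trace shows only what happens to protein that was on the membrane when recording began. This becomes a problem when Lyn11-FRB has already lowered localization, because the dead-enzyme group shares the loss and normalization conceals it. Here, matched cells without the anchor have the same starting ratio as cells with the complete system. The anchor has not reduced the baseline, so the usual analysis applies.

Calculate L = 100 × M/(M + C) from mean membrane and cytosolic intensities, normalize each cell to its pre-rapamycin value, and compare active with dead enzyme.

The plateau needs no repair. A ratio of 1.5 corresponds to an L of 60, while free EGFP corresponds to about 15. Complete release should leave 100 × 15/60, or about 25%, because even a soluble protein contributes signal at the cell edge.

Report essentially complete release, showing that retention over minutes depends on the lipids pseudojanin removes. There is no reason to change the tether or add overnight depletion. A claim of direct binding would still require a vesicle assay.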